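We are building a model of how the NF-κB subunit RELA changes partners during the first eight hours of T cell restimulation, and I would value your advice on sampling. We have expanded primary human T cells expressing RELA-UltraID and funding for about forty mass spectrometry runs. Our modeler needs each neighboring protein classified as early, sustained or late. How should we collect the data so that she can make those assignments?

Most people would take snapshots, giving 50 µM biotin for 10 minutes at each time point. In cells like yours, that may deposit no detectable label, and the resulting classes could merely track changing background.

Build the model around 2-hour windows at 500 µM instead. Maintain parallel cultures in standard biotin-containing medium and supplement each for just one interval: 0–2, 2–4, 4–6 or 6–8 hours. Wash thoroughly and lyse as each interval ends. Tell your modeler that finer resolution has not been demonstrated here.

Experience with this timing is limited, so first check by blot that two hours gives signal beyond both unsupplemented cells and the pattern of an inert UltraID fusion. Include 500 µM for 16 hours as a reference, although that duration would merge your classes. Confirm that the treatment does not alter viability, CD69 or cytokine secretion.

Reserve runs for activation-matched controls and total lysates, because a seemingly late partner may just have become more abundant. Assign classes only after known partners appear and the timing replicates, even if that means fewer windows.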